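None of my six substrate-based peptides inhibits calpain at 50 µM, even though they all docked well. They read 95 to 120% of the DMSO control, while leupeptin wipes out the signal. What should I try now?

Check first whether calpain is cutting them. Substrate-based peptides are often just substrates, and with a high Km they would barely compete at 50 µM. Docking can't tell you that, and 95 to 120% is most likely scatter around no effect.

Incubate each with calpain and calcium, then run LC-MS at 0, 10 and 60 minutes, alongside an EGTA control. Spin a sample without enzyme and check the supernatant too, in case the peptide is precipitating. Meanwhile, titrate up to 500 µM where soluble, with matched DMSO and reporter substrate at or below Km. Start with calcium and fit the first few minutes, because calpain autolyses.

If a peptide is cleaved, you have a useful recognition sequence. Keep the two or three residues on the N-terminal side of the cut and add an aldehyde or alpha-ketoamide at P1. Leupeptin owes most of its potency to its aldehyde. Counterscreen against cathepsins B and L, which these warheads often hit too.

If the peptides stay intact, soluble and inactive, they bind too weakly and I would drop them. For a noncovalent inhibitor, start instead from the commercially available 27-residue calpastatin peptide, which is potent and selective and avoids cleavage by looping away from the catalytic cysteine.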